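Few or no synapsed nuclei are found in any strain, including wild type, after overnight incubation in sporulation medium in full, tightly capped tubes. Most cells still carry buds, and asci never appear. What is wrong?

The cells are almost certainly short of oxygen. Yeast has to respire acetate to sporulate, and a full, capped tube quickly goes anaerobic. Budded cells and no asci, even in wild type, mean that the cultures never entered meiosis.

Start again from fresh cells:

- Check growth on glycerol to exclude petites, and grow a colony overnight in YPD.
- Dilute to an OD600 of about 0.2 in YPA and shake for 13 to 14 hours at 30°C. Most cells should be unbudded before transfer.
- Wash in water and resuspend at an OD600 of about 2 in 1 to 2% potassium acetate, supplemented for any auxotrophies.
- Fill a loosely covered flask to a tenth of its volume and shake at 250 rpm at 30°C.

Sampling time matters too. SK1 synapsis peaks at around 4 to 6 hours, so an overnight sample would miss it, whereas BR strains are usually spread at about 15 to 18 hours.

Try wild type alone first, looking for asci at 24 hours in SK1 or after three days in slower backgrounds. If it still fails, confirm that the strain is an a/alpha diploid, remake the medium and wash twice to remove leftover nutrients. Sporulation on a plate but not in liquid would point back to aeration or cell density.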